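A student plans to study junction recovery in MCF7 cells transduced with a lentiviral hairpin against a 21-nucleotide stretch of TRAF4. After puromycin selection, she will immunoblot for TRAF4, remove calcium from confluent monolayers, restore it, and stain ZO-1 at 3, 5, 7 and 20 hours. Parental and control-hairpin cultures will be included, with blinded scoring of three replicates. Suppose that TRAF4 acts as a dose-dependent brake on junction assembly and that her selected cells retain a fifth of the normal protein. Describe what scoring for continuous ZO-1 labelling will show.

The calcium switch was worked out largely in MDCK cells, so I would first ask whether MCF7 has what it relies on: calcium-dependent E-cadherin adhesion, the ability to form ZO-1 belts, and enough substrate attachment to survive calcium removal. Many breast cancer lines fail on the first two, but MCF7 retains E-cadherin and forms tight junctions. Its belts can be less uniform and the cells can pile up, but this would have to leave almost no scorable borders to defeat the comparison. That is unlikely in freshly confluent cultures.

I would also consider whether the remaining fifth of TRAF4 is enough to keep the brake on, since MCF7 expresses it abundantly. That would require the effect to be nearly saturated at 20% of the starting level. With the dose dependence you have specified, an 80% reduction should release a useful part of the inhibition.

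The other concern is timing. If all cultures recovered before three hours, she would miss any acceleration. ZO-1 can reach contacts quickly, but completing continuous belts across a monolayer generally takes hours, so her three early samples should catch the difference. A coverslip fixed just before calcium is restored would confirm that all groups started with disassembled junctions.

I expect the knockdown cultures to regain continuous ZO-1 labelling sooner. At 3, 5 and 7 hours, they should have a higher proportion of cells with complete outlines, while the parental and control-hairpin cultures resemble each other and show more punctate or broken borders. By 20 hours, the controls should have largely caught up, so the gap will narrow or disappear. That late convergence would fit a brake on the rate of assembly.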